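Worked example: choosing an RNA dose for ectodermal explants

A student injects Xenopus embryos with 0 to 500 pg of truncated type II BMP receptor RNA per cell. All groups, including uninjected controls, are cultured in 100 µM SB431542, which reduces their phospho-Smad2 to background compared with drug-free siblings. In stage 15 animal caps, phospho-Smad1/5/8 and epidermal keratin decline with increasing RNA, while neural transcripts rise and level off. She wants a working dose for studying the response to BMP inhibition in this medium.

Rejecting the higher doses as nonspecific would discard useful data here. That objection applies when caps have Activin/Nodal signaling left to lose. In such caps, the truncated receptor can suppress Smad2 while blocking BMP only partly, and the combined loss promotes retinal fate. One must then titrate against both phospho-Smads, stop before phospho-Smad2 drops below control variation, and accept that a selective dose may not exist.

In this experiment, SB431542 has already brought phospho-Smad2 to background in every group, including the control. Further Smad2 suppression therefore does not explain the differences between RNA doses. An ordinary dose-response analysis is appropriate, and it proceeds as follows.

1. Divide each phospho-Smad1/5/8 signal by its loading control, then by the corresponding ratio for uninjected caps in the same medium.
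2. Confirm that total Smad levels are stable and that the explants remain healthy.
3. Plot remaining BMP activity, epidermal keratin and neural transcripts against RNA dose, preferably for three clutches.
4. Select the lowest dose that reliably reaches the neural plateau.
5. Use that dose in the main experiment, keeping the medium and exposure time identical across groups.
6. Report the outcome as the effect of BMP inhibition in caps whose Activin/Nodal signaling is blocked.

This wording answers the student's question, which concerns her own culture conditions. She has no reason to settle for a weaker dose to preserve a pathway that is already off. Because responses to these reagents are not consistent among laboratories, she should confirm the plateau with a fresh clutch before committing to it.

The medium should not be assumed to suit other tissues. Maintaining both blocks can lower eye-field gene expression in adherent human embryonic stem cells. Anyone adapting it to make retina outside frog caps should first assess eye-field expression and retina formation in the presence and absence of the Activin/Nodal inhibitor.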